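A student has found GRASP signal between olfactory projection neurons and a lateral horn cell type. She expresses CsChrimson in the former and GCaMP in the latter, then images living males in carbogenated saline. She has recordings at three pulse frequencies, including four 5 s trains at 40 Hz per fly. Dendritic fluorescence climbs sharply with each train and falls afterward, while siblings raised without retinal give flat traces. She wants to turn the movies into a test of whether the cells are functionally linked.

Start with how the signal arises. Red light depolarizes the presynaptic cells, their transmitter excites the target, and calcium entry brightens GCaMP. Inhibition opposes this chain, so the movie reflects whatever excitation survives it.

A flat trace therefore has two possible sources: no effective input, or input that inhibition fully suppresses. When an anatomically supported target stays silent, you address that ambiguity by imaging again after 15 minutes in 150-300 µM picrotoxin plus 50 µM CGP54626, alongside drug-treated controls.

Here the dendrites brighten with every train in plain saline. The input already reaches detection, so there is nothing to unmask. Blockers would add spontaneous activity without being needed for her question. The ordinary analysis follows from the remaining features of the signal.

1. Input arrives locally, so draw the region of interest around the dendrites at the contact, and measure any axons separately.
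2. Raw brightness scales with indicator expression and imaging depth. Divide out that scale with ΔF/F = (F − F0)/F0, where F0 is the mean from 10 s to 0.2 s before the light.
3. The trace may have drifted by the time a train starts, so subtract the mean ΔF/F of the final prestimulus second.
4. Calcium and the indicator decay slowly, so integrate from light onset until 1 s after offset. A 5 s train gives a 6 s window.
5. Repeats in one animal are not independent. Average them into one value per fly at each frequency, aiming for roughly 10-20 males of the same mating history per group.
6. Light can affect a fly without acting through CsChrimson. Compare against the retinal-free siblings using Mann-Whitney tests, with Holm correction across frequencies.

A stimulus-locked integral above the control level supports a functional pathway under drug-free conditions. She can report that directly, noting that this measurement alone does not exclude an intervening neuron.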